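Why might a stained brain slice show too few cells? In mouse embryos, immune cells called macrophages perch on the walls of the brain's cavities with no tissue around them. Preparation and staining displace them, so surface counts come out low.

Cultured 293T cells are also lightly attached. Rinsing them before a week of harvesting their product tends to give smaller, more erratic yields, probably partly by loosening the layer. In both cases, routine handling appears to exceed a hold that was sufficient at rest.

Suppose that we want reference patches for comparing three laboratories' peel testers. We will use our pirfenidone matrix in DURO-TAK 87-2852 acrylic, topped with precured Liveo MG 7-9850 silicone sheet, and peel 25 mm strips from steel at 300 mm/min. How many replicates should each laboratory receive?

Here too, a lightly held layer must survive the procedure.

| Case | Layer | Support | Disturbance |
|---|---|---|---|
| Brain | Macrophages | Cavity wall | Processing |
| Culture | 293T cells | Vessel | Rinsing |
| Patch | Silicone | Acrylic | Peeling |

Precured silicone can part from this acrylic, probably because it had no chance to wet it. Some strips could then report separation within the patch and others separation from steel. The scatter would be blamed on the testers, and extra replicates would only average two different quantities.

Unlike a rinse, the peel cannot be dropped, so fix the construction before choosing a number. Dry the matrix to less than 1% solvent, coat it with liquid silicone at 15–20 mg/cm², and cure the two together at 100 °C for 10 minutes. Treat 10 mg/cm² as borderline. Peel pilot strips, confirm that the steel stays free of silicone, and calculate replicates from that pilot's variance.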